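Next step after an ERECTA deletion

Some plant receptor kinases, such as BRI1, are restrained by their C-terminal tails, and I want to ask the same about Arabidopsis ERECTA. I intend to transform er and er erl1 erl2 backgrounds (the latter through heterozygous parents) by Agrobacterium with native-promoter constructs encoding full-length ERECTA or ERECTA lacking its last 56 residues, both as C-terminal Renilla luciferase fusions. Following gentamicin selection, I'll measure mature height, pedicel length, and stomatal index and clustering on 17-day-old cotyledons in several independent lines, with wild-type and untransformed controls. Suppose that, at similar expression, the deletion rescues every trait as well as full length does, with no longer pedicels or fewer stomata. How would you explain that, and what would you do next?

If the tail restrained ERECTA, I'd expect its removal to give more activity per receptor, seen as longer pedicels, fewer stomata or rescue at lower expression. Equal rescue at similar expression points away from that. The triple mutant is especially informative, because ERL1 and ERL2 cannot be covering for a defective receptor.

Could luciferase be hiding a difference? It would have to replace the tail's inhibition, disable that inhibition in the full-length fusion, or impair the truncated receptor just enough to cancel a gain. Tail inhibition generally depends on particular contacts and phosphorylation sites, which an unrelated protein is unlikely to mimic. Both fusions also rescue several traits without overshooting, so I have little reason to blame the tag.

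I also wonder whether the phenotypes have reached a ceiling. Full rescue could conceal a modest increase in activity, particularly in height. However, stronger signalling through this pathway can push stomatal numbers well below wild type, so that readout has room to show a substantial release from inhibition.

I'd conclude that the last 56 residues are dispensable for these functions, with no evidence of a BRI1-like inhibitory role. Related receptor kinases need not share that form of regulation. I'd use the existing lines to plot phenotype against luciferase level, including any weak, partly rescuing ones, and expect the two constructs to follow the same curve. Then I'd move on to the juxtamembrane region and activation-loop phosphorylation sites, using the same complementation assays with a kinase-dead version for comparison.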